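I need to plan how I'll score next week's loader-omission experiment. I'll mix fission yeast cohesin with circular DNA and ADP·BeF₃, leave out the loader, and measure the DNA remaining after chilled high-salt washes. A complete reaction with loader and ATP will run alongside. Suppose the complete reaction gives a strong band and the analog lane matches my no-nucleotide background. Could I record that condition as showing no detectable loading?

Bands above background come from DNA that cohesin holds through the washes. With loader and ADP·BeF₃, those can include a gripping intermediate, so a positive blocked lane would need an hour at 32°C in high salt before I called it stably loaded. My supposed lane is already at background, though. There is no retained signal to misidentify, and warming could only remove material. The strong ATP band would show that the assay worked. I'll keep the cold washes and, given that result, record no detectable loading.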